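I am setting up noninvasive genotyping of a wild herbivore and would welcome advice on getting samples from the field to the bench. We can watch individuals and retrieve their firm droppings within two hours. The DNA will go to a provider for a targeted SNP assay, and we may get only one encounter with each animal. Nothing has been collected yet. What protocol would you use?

The host cells you need sit on the outside of the pellet, and they are best recovered before freezing. Shaving frozen pellets can cost most of your loci, however fresh they were.

At collection, shake each pellet in a roomy tube holding your extraction kit's starting volume of lysis buffer, keeping the pellet intact. The shaking is essential. Take the pellet out, get the wash to −20°C quickly, and extract only that liquid within a month. Evidence across species is thin, so check call rates on a few animals first.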